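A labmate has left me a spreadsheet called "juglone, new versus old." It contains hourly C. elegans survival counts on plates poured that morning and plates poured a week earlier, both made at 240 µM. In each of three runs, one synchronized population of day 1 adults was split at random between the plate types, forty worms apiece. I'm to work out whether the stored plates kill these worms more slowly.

Seeing day 1 adults on juglone makes me stop and check what is being compared. They cause trouble when they stand in for peak youthful resistance against older animals. Resistance can increase up to about day 3, so that design can conceal the later decline. The evidence differs from lab to lab, and for an aging question I would test several ages myself.

Here, though, "old" describes the plates. Both groups in each run came from one population, so worm age cannot account for a difference between them. The straightforward two-group comparison answers the question, and I need no additional cohorts or stressors.

I'll draw Kaplan–Meier curves for the two plate types, censoring worms that were lost or still alive at the last count. Then I'll apply a log-rank test stratified by run and list the median survival times for each run. If survival is consistently longer on stored plates, I'll report that they kill more slowly, give the size of the delay and recommend pouring on the day of use.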